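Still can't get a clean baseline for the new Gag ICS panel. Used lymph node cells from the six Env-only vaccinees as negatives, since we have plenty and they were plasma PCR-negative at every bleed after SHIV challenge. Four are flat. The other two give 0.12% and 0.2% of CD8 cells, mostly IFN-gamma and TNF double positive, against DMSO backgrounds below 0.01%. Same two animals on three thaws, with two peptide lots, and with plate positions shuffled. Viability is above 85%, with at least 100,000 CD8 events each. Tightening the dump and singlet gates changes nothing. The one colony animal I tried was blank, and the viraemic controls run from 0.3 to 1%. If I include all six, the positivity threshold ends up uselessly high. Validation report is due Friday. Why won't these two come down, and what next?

They probably won't come down because the responses are real. Reproducible, dual-cytokine Gag responses after an Env-only vaccine suggest those two animals saw Gag from the challenge virus, through an abortive or tightly controlled infection. Negative plasma PCR doesn't exclude virus in tissues, and T cell memory can outlast the virus.

For Friday, remove all six from the negative set on the grounds of SHIV exposure, and report them separately. Set the threshold using unchallenged colony animals (ideally Env-vaccinated) or pre-challenge samples, aiming for ten or more. If lymph node cells are scarce, supplement with naive PBMC and state the tissue difference. Failing that, use a provisional rule, such as at least three times DMSO and 0.05% after subtraction, pending more negatives.

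Then confirm the animals' identities and that the vaccine contained no Gag. Their pre-challenge cells are the quickest check, since a response there would point to cross-reactivity or earlier exposure. Test lymph node cells from all six for cell-associated SIV gag DNA and RNA, using multiple replicates because copies may be rare. If you have fixed node or spleen, stain for Gag and score it blind against unchallenged and viraemic tissue. Staining, responses to another non-vaccine antigen such as Nef, or anti-p27 antibodies would support infection even if PCR is negative, though their absence doesn't exclude it.

Stop using those two animals' vials for troubleshooting, and tell the study lead now. If the responses arose after challenge, report the two as probable controlled or cleared infection, separately from both viraemic and wholly negative animals.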